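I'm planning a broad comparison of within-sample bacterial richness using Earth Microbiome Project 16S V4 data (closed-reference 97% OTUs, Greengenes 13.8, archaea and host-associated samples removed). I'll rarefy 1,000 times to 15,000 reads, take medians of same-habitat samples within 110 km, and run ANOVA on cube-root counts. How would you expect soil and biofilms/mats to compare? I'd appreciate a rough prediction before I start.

Let's start with what 15,000 reads will encounter. A pinch of soil contains countless pores and particles differing in oxygen, moisture and food, and usually no organism dominates, so we keep meeting new OTUs as we read deeper. Mats have steep chemical gradients and can be very diverse, but a few builders, such as cyanobacteria or sulfur oxidisers, often take much of the sequence. Hot-spring mats and young biofilms can be very simple. At fixed depth, we therefore expect soil to yield more taxa.

Now we should ask whether closed-reference picking could manufacture that gap. Greengenes represents common soil lineages reasonably well, while unusual mat organisms may fail to match and be discarded. Soil loses novel taxa too, though. To erase a gap of twofold or more, we would need mats to retain no more than half the fraction of their taxa that soil retains. That could happen at an unusual site, but it seems unlikely across the category. Comparing the proportions of reads mapped would flag a large imbalance.

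We should also consider that biofilms/mats is a mixed label, probably covering few independent locations after merging. A couple of rich coastal mats could lift its mean and widen the interval. To reverse the ranking, however, such sites would have to dominate the category and also exceed typical soils, which is a lot to ask.

So we should expect soil to be clearly richer, probably by two- to fourfold. As rough estimates, I'd put soil at 1,000–2,000 OTUs per rarefied sample and biofilms/mats at 300–800, with some overlap between rich mats and poor soils. The ANOVA contrast will probably support this if enough mat clusters remain. The cube root turns a threefold difference into about 1.44-fold, so we should back-transform and report it as reference-matched richness at 15,000 reads.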